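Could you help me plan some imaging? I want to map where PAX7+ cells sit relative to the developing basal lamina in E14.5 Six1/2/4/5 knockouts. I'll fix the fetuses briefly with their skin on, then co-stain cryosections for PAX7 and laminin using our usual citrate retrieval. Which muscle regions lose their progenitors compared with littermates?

Your map could show empty regions that still hold progenitors. Citrate can miss PAX7+ cells in these mutants despite staining littermates, while cold acetone exposes them. That rests on anecdote, so test it.

Skin and fix both genotypes alike. On neighboring sections, compare citrate, acetone (10 minutes at −20°C, then 10 minutes of air-drying) and the combination, each with a no-primary control. Look for additional nuclear signal that requires the primary antibody. Map both genotypes with whichever treatment reveals most cells, keeping citrate if it ties. Call a region vacant only if an independent progenitor marker is also missing.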